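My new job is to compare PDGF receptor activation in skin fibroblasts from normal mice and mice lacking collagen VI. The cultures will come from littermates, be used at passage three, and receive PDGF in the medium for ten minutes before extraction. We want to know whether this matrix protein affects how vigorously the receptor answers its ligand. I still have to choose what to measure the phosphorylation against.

Primary cells drift with time in culture, but using the same passage throughout should keep that from favouring either genotype.

Dividing by all the receptor is tempting, though it treats everything with the same name as one population. When some members can't respond, the average says as much about the membership as about the response. Yeast's catalogue of unstable transcripts is like this: entries that fail the defining test, perhaps because they're really stable, put a dip in the average chromatin profile that verified entries don't have.

My doubtful members are the internal receptors, which added PDGF can't reach. A larger internal share in the mutant would drag its ratio down, hiding enhanced activation or mimicking a defect. A smaller share would inflate it. I can't predict which, if either, applies to these fibroblasts.

Still, muscle cells lacking collagen Q show that a matrix defect can change surface receptor while total receptor looks normal, so an input blot won't settle it. I'll grow companion dishes and biotinylate their surfaces without PDGF, which would draw receptor inside. Captured receptor over a stable surface loading control gives S, and omitting biotin should abolish that signal. Input receptor gives T, and vehicle-subtracted phospho/total gives R. With each relative to wild type, I'll calculate R × T/S for every experiment and report that index of activation per surface receptor together with R and S.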